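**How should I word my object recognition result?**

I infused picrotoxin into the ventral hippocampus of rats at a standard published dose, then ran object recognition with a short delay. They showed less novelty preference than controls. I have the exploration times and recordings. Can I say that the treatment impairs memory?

**Best answer:** Check the recordings first. Even without stressors, "subconvulsive" doses of 100–150 ng per side can trigger seizure-related signs in most rats and reduce sample exploration. Those are your leading suspects.

Count wet dog shakes, twitches and convulsions, and compare sampling across treatments. Claim memory loss only if the deficit survives without either problem. Otherwise, say "impaired novelty preference," name the confounds and lower the dose.

Include counterbalanced muscimol too, because even one-minute recognition can need the dorsal hippocampus. Reports differ between labs, so confirm this in your rats.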